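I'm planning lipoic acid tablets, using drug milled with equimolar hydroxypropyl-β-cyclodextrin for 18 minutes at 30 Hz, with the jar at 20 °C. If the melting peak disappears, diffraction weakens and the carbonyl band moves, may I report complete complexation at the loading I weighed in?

Those results could all stem from one change, the loss of crystals, and evidence with a common source can be unanimously wrong. An antibody that binds a fluorescent reporter itself will seem to validate it perfectly, wherever it is expressed. Your instruments could similarly endorse a depleted powder, leading you to overstate tablet strength.

Even brief, cooled milling can lose about 40% of lipoic acid with exactly those signs, probably through heat and shear at impacts. They prove neither integrity nor inclusion. First assay intact drug in several fresh portions by HPLC, with an unmilled mixture to check extraction. Report intact drug mass divided by powder mass, and use your own figure, since 40% comes from just one condition. If recovery is poor, compare spray-drying and freeze-drying before pressing tablets.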